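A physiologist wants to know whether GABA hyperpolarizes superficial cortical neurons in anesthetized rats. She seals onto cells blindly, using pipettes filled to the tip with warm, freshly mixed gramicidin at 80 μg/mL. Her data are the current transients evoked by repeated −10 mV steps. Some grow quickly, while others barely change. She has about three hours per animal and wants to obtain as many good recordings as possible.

At the onset of a voltage step, the cell's capacitance has not yet charged, so series resistance limits the current. Ohm's law gives Rs in MΩ = 10 / peak current in nA. Usable access, below 100 MΩ, thus means a peak exceeding 0.1 nA.

Gramicidin channels add conductance in parallel, so the peak grows as they insert. In living mouse cortex, this concentrated, fresh, warm mixture opens successful patches within about 10 minutes, and those that miss the threshold then reportedly stay unusable.

It follows that an allowance of T minutes spends T − 10 extra minutes on each failure, with little prospect of return. For the customary slice allowance of 30–60 minutes, that is 20–50 minutes, or up to about a quarter of her session.

She should therefore time from the gigaseal, record when Rs stabilizes below 100 MΩ, and replace the pipette if it remains higher at 10 minutes.

The timing premise comes from limited mouse experience. She should plot every early rat attempt and, if successes crowd the deadline, follow several slow patches to see whether extra time pays.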